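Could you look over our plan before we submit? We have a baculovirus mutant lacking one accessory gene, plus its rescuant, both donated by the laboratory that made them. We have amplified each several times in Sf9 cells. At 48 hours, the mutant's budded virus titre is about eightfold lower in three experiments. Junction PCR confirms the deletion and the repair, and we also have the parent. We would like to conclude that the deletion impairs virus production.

First test whether the rescuant really shares the mutant's background. A donated pair can pass junction PCR yet differ by a dozen or more protein-altering mutations, through plaque purification, passage or mislabelling. How often this happens is unknown, so check your own tubes.

1. Sequence the whole genomes of the stocks you titred, plus the parent, without amplifying them again.
2. Align all reads to one reference. Confirm the deletion boundaries, look for substitutions, indels, large deletions and foreign sequence, and note unresolved repeats.
3. Record each variant's coding effect and frequency, which is supporting reads divided by total reads at that position. Intermediate values suggest a mixture.
4. Compare mutant with rescuant. Outside the repair, they should share essentially every near-fixed variant. Unshared variants are rival explanations.

If only the deletion separates them, make your claim, allowing for effects on adjacent genes. A mismatch would weaken the claim without disproving it, so rebuild both from one clone, resequence and repeat the assay. Until then, report the eightfold difference and state that mutations beyond the verified locus have not been excluded.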